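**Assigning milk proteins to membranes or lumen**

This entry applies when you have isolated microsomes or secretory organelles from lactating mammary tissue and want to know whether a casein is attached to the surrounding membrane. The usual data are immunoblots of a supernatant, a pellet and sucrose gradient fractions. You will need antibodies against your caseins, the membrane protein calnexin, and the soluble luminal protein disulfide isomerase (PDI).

A band appears in a membrane fraction either because the protein is bound or because extraction failed to remove it. In casein-filled organelles, pH 11.2 carbonate leaves a small but misleading luminal residue, even with saponin, DTT and 1 M KCl. Some of it floats, so a gradient cannot rescue the assignment. Use these steps at 4°C with protease inhibitors.

1. Dilute 100 µg of organelle protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. This step matters most, because it both opens organelles and dissociates casein micelles. Do not increase the Tween, since 1% removes some bound αs1-casein.
2. Incubate for 30 minutes and spin at 110,000 g for one hour. Save the supernatant, which holds the released contents.
3. Wash the pellet for 15 minutes in 10 mM HEPES pH 7.4 and spin again to reduce carryover.
4. Resuspend in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Add 1.5 ml of 80% sucrose in that buffer, making a dense 60% load.
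5. Overlay with 2 ml of 40% and 0.5 ml of 10% sucrose, because these membranes float poorly in 5–40% gradients.
6. Spin at 35,000 g for 15 hours. Collect 1 ml fractions from the top, where the first three hold the membranes.
7. Blot the supernatant, fractions and pellet beside an unpermeabilised control. Calnexin should float and essentially all PDI should be released, since retained PDI means incomplete extraction. In rat, expect some floating αs1-casein but no detectable β-casein in the gradient.

Support for this buffer over carbonate is qualitative and limited to rat, so validate other species or cargo with step 7. Release does not exclude weak binding in vivo, and retention does not prove direct lipid binding.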